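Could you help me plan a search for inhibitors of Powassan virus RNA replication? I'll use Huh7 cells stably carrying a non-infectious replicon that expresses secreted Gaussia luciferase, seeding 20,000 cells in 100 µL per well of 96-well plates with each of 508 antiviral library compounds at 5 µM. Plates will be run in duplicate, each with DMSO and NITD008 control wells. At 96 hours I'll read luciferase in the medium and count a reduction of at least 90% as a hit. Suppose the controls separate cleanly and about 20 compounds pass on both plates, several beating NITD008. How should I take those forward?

Let's trace what makes our signal. We need cells that attach, grow, translate and secrete for four days. We add compounds at seeding, and antiviral libraries contain nucleoside analogues and host-directed drugs that can be toxic at 5 µM. Killing cells early could easily remove 90% of the signal, and a few percent of the library doing so would explain most of our 20 hits. Duplicates and clean controls cannot reveal that.

Next, Gaussia is stable and accumulates in the medium. Even after NITD008 stops replication, existing RNA keeps making luciferase for a while, leaving a signal floor. Beating it could mean better inhibition, but more readily suggests killing cells, blocking translation or secretion, or inhibiting the luciferase itself, since compound remains in the sampled medium.

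So we should expect many hits, especially the strongest, to be false, and we shouldn't rank them yet. We retest all 20 as dose responses on already attached cells, measuring viability in the same wells at 96 hours and seeking at least tenfold selectivity. We counterscreen Huh7 cells secreting Gaussia without a replicon, and spike compounds into luciferase-containing medium. We advance only those that pass and also lower replicon RNA relative to a host transcript by RT-qPCR.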